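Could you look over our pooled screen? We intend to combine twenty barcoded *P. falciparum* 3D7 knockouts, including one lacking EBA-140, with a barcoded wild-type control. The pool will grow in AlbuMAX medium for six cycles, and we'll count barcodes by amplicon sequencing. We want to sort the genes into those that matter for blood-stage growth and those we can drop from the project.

Grow the pool in human serum as well as AlbuMAX before dropping anything. A 3D7 line lacking EBA-140 declines almost imperceptibly in AlbuMAX, although in serum its abundance relative to wild type falls nearly twofold per cycle. Deeper sequencing cannot reveal a cost that the culture doesn't impose. Your other knockouts may or may not share this behavior, and the second arm will tell you.

1. Make matched media with either 0.5% AlbuMAX II or 10% O+ human serum that has not been heat-inactivated. Use the same O+ red cells and supplement lots throughout.
2. Grow the lines individually in each medium before pooling. Two cycles is a workable allowance.
3. Pool synchronized rings equally, in duplicate for each medium, and sample at cycles 0, 2, 4 and 6.
4. For each knockout, regress ln(its reads/wild-type reads) on cycle number. Negate the slope to get its cost in that medium.

Retest any gene whose two costs differ, using a new serum lot and an independent or complemented line. Drop only those genes whose loss is cheap in both arms.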